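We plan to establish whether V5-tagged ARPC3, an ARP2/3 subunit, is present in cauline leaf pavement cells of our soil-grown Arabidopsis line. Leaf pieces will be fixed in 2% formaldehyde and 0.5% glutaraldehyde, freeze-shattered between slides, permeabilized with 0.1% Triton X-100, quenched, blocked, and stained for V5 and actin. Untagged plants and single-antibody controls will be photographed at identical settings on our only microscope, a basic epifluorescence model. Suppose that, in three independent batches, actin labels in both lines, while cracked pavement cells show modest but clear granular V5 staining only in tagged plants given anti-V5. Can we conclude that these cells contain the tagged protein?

I only need to establish presence, so the question is whether anything other than tagged ARPC3 could give this pattern. Glutaraldehyde is my first worry, because it makes tissue fluoresce, and quenching may be incomplete. Chloroplasts and damaged walls add their own signal. But both lines were fixed and shattered alike and photographed at identical settings. Even if the transgene made the plants more autofluorescent, that would appear in tagged tissue without anti-V5, and it doesn't. The actin-only control likewise disposes of bleed-through.

Cracked cells differ from intact ones in admitting antibodies, and their broken edges could trap them. Untagged leaves have those edges too, however, and stay negative. Could the untagged tissue simply have been less permeable, giving a falsely clean control? Actin labels in both lines, so antibodies got inside both. Three independent batches also make an accident of shattering implausible. Restriction to cracked cells is what I would expect, since Triton doesn't open an intact wall and cuticle to IgG.

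Next I wonder whether the signal belongs to these particular cells. Epifluorescence collects light from the underlying mesophyll, which might also express the construct. Yet defocused light would give a broad haze, whereas I have clear granules in cells recognizable by their jigsaw outlines. Protein smeared from other cells during shattering is also unlikely, because it was crosslinked beforehand.

The antibody strictly reports the epitope, so I should consider cleavage. A free V5 peptide is tiny and unlikely to persist, and it would still have come from the fusion protein. Fixation might contribute to the granularity, which would matter if I were claiming that the granules were assembled ARP2/3 complexes, but it cannot create V5 epitopes in one line only. Modest intensity is reasonable for a subunit of a fairly scarce complex.

I see little risk of a false positive with these controls, and I would conclude that the pavement cells contain V5-tagged ARPC3 without adding further experiments.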